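A hasty reader of flat gene expression in cultured mouse intestine would call the tissue unresponsive. Yet overnight it sheds its villi, the tiny projections lining the gut, and these can carry the whole detectable response into the discarded medium. In general, absence from the portion collected cannot establish absence from the sample.

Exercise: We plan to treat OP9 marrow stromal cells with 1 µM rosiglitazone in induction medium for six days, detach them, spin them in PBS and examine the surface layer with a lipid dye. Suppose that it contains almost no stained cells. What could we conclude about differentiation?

Solution: Only one location is sampled, so anything that collects elsewhere goes uncounted. The surface corresponds to the intestinal wall, and the pellet to the shed villi. Even excellent differentiation could score near zero, so no conclusion follows.

Cultured adipocytes may sink or float, and why cultures differ is unknown. Human marrow stromal cultures can yield floaters, whereas a day-six OP9 pellet should contain all stages, about 7–40 µm, with many cells beyond 35 µm. Examine both fractions and compare them with an unspun aliquot. Judge maturity by diameter and droplet appearance together, since small cells can also stain. To purify adipocytes, collect and wash any floating layer, or sort gently by size if they pellet.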